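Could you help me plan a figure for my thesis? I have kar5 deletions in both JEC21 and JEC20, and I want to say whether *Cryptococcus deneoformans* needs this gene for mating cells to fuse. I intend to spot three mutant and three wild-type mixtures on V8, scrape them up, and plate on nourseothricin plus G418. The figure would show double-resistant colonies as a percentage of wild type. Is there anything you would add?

Score fusion under the microscope, and base your claim on that score. With KAR5 missing from both of these parents, colonies fall to roughly a third of wild type, yet cells joined by a conjugation tube fuse about as often as usual. Your planned figure would suggest a defect that those pairs do not have.

1. Label one parent of each cross with Nop1-GFP. For plating, check that each parent still resists only one of the two drugs, counting the tag's marker.
2. Spot the mutant and wild-type mixtures on V8 together.
3. At 24 hours, examine about 100 tube-joined pairs per cross.
4. Divide the pairs with signal in both cells by the pairs examined, and compare with wild type.

Keep the plate data, but label that axis "double-resistant colonies". Whether the shortfall comes from fewer pairs or from losses after fusion is unsettled, so do not present the gap between your two panels as cell death. Write that joined cells fail to fuse only if fluorescent mixing drops too.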